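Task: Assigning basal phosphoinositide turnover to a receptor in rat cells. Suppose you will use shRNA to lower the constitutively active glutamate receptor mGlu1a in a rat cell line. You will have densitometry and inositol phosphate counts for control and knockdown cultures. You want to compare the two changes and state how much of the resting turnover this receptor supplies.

Receptor protein and constitutive signaling need not fall in proportion. With US28 in inducible HEK cells, roughly half the raw inositol phosphate signal survives a protein loss of over 90%, although that figure rests on one clone. A small response to depletion therefore cannot show that a receptor is unimportant. The mismatch is not established for mGlu1a or RNA knockdown, so test for it.

What to do: Add a receptor knockout in the same cell background. Assay control, knockdown and knockout cultures together under matched treatment, expressing inositol phosphate counts as a fraction of total incorporated label. Blot each at several exposures.

How to read it: Check that control cells signal above the knockout. If they don't, this assay shows no receptor contribution. If they do, the receptor's share of resting turnover is (control − knockout)/control. The fraction of its activity surviving knockdown is (knockdown − knockout)/(control − knockout).

Decision: Accept the knockdown for this readout if it matches the knockout. If it lies well above, treat it as active and report the share calculated from the knockout.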